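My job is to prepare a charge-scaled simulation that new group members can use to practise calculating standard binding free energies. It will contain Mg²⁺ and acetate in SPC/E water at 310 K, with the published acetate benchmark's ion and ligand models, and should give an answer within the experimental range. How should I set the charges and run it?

My instinct is to borrow the customary factor, 0.8. But a borrowed setting can undersell any system whose own optimum lies elsewhere. The buffer normally used to pack basic proteins in silica, I recall, can yield almost no powder with acidic ones.

For that to bite, my system would have to be one that the default fits badly. Calcium acetate is: 0.8 underbinds it by about 3 kJ/mol, making magnesium look preferred. Mine is magnesium acetate, in the very water model and at the very temperature where 0.8 agrees with experiment.

So I'll scale ion and acetate by 0.8, keep the box neutral, and run ordinary well-tempered metadynamics on ion–carbon distance and water coordination. After conversion to standard conditions, I expect roughly −4 kJ/mol.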